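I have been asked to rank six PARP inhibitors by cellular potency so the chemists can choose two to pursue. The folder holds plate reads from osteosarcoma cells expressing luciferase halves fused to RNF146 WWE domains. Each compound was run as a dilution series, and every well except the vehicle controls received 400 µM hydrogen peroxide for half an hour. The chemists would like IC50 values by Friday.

These counts arise when damage triggers poly(ADP-ribose) synthesis, the WWE domains bind the polymer, and the luciferase halves meet. Light therefore depends on both PAR and a functioning luciferase reaction. That makes 400 µM my main concern. It suits a blot, but this reporter climbs from roughly 12.5 to 50 µM and is suppressed beyond that, even while PAR persists. Oxidative interference is suspected, though unproven. If my uninhibited wells are already dim, I could be fitting IC50s to noise. I need new plates.

First, I will seed 10,000 cells per well in 96-well plates a day ahead, with eight replicates per condition. Alongside goes a matched line with the nonbinding R163A mutation in the WWE domain on the N-terminal fragment. A single T2A-linked vector in each line will keep the two halves at similar levels.

Second, I will double peroxide stepwise from about 3 to 200 µM. The 50 µM ceiling rests on one cell line, so I should locate ours. After 30 minutes, I will change to medium containing 150 µg/mL D-luciferin, wait four minutes, and read.

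Third, I will divide mean treated light by mean vehicle light for each line and dose. I want a dose where the sensor is still climbing and the mutant stays near 1, probably 25 or 50 µM. If more peroxide gives less light, I go down in dose before touching the timing or construct.

Fourth, I will confirm that a known PARP inhibitor lowers that signal and a PARG inhibitor raises it.

Finally, I will rerun all six compounds in both lines at the chosen dose, express the counts as percentages of each line's peroxide-only wells, and fit the sensor's inhibition curves. Any concentration that dims both lines gets flagged as interference and excluded. Otherwise, I might hand the chemists a luciferase inhibitor as their best lead.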